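Short-lived states can be over before the first sample is drawn. Bacteria that make the brown pigment pyomelanin accumulate its precursor just as colour appears. The precursor then dwindles, probably by oxidation, while darkening continues, so a chemist who waits for a deep brown may find none.

Likewise, silenced chromatin in yeast shuts out transcription by a newly induced polymerase, but leaks after long exposure, perhaps through occasional openings. A late assay reveals little of the initial protection. The chemistry differs, but neither late sample represents the beginning.

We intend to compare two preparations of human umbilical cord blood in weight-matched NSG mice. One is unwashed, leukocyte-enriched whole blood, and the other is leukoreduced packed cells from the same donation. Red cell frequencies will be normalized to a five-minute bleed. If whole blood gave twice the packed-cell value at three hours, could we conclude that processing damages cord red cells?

Each curve is anchored to a sample taken after the response has begun, and whatever changes quickly will already have shifted that anchor. The initial peak of circulating cells corresponds to the fleeting precursor or the early protection. Here, though, the late reading is a divisor, so its error spreads to every point. If missing cells returned in only one group, that group would look healthier regardless of quality.

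With ordinary donor blood, human cells are partly sequestered in NSG mice by five minutes. Leukocyte-enriched whole blood is then in a trough, and its normalized red cells tend to climb past 100% over two to four hours, apparently by returning. Packed cells simply decline. Cord blood may behave similarly, so damage would remain unproven. Check as follows.

1. Match doses at about one billion cells in 200 µl.
2. Include about 20 µl of washed fluorescent mouse red cells, and measure the injected human-to-tracer ratio.
3. Sample densely from one minute, dividing each blood ratio by the injected one. A fall and rise against stable tracer would indicate rebound.
4. If it appears, compare red cell quality only between leukoreduced preparations.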